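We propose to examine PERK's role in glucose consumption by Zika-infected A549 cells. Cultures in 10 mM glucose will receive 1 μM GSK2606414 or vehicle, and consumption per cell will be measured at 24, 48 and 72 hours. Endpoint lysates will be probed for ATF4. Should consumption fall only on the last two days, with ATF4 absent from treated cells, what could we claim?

Review. The attribution rests on a single compound acting within a network of coupled pathways. Whenever such a compound reaches a second pathway, the outcome reflects both. Ranolazine, for instance, blocks a current that prolongs the heart's electrical impulse, yet lengthens that impulse in mouse cells, probably through other currents.

Your supposed timing would be especially ambiguous. In this system, GSK2606414 partly lowers IRE1α phosphorylation at 48 and 72 hours but not at 24, through a mechanism still unidentified. If IRE1α supports glucose use, you could mistake its contribution for a late role of PERK. You could claim only a drug effect.

Please replace the endpoint check, since ATF4 disappears by 48 hours even without drug, and spliced XBP1 also fades while the sensors stay phosphorylated. Blot PERK, phospho-IRE1α and total IRE1α at each measurement, in at least three independent experiments. Titration doesn't resolve the two effects in these cells, so budget for PERK depletion to test any late claim.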